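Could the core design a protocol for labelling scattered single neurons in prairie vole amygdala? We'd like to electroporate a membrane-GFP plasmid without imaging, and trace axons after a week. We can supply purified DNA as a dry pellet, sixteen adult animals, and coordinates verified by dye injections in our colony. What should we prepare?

Targeting usually causes the most anxiety in voles, but your verified coordinates take care of it.

The open decision is what dissolves that pellet. Any method that briefly unseals a cell also offers it the solvent, and a sodium-rich one might disrupt the ionic conditions it needs to recover.

Saline would be the habitual pick for a pipette that stays extracellular. Yet in mouse cortex it leaves contacted neurons unlabelled, for reasons still unconfirmed. We suspect that voles may behave likewise, in which case you could spend all sixteen without a warning at the rig.

Please prepare potassium gluconate internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add DNA to 50–300 ng/µl and filter. We'll take an 8–10% resistance rise as contact and stimulate silent cells to confirm that they spike. Send three voles initially, so that we can check for labelling before using the rest.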